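When does a weak response say little about the target? Spraying the active jasmonate hormone on sterile, hormone-deficient Arabidopsis can fail to restore fertility, possibly because the compound never reaches the anthers inside closed buds.

An effective antibiotic can likewise fail against bacteria in catheter tubes implanted under rodent skin. Host tissue plugs the tubes, probably excluding the drug. In both cases, a target that looks unresponsive may only be sheltered.

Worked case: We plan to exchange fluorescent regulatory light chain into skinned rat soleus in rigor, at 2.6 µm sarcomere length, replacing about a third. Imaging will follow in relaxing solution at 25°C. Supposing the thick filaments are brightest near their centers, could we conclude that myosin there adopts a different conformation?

The light chain, like the spray and the drug, must travel to its sites, and the lattice of overlapping filaments may enclose them as a bud or tube does. Poor delivery could then be misread as altered conformation.

In rabbit psoas exchanged this way, label can favor the P-zone, the stretch nearest the filament center and largely outside overlap. Access appears to outweigh any loosening of light chains by cross-bridge strain. Findings vary between laboratories, and for soleus this is only a suspicion.

Brightness therefore cannot support the conclusion. Measure the microscope's blur, and check whether separate zonal label densities fit better than uniform labeling. Then judge conformation from polarized measurements of probe orientation, normalized to total intensity.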